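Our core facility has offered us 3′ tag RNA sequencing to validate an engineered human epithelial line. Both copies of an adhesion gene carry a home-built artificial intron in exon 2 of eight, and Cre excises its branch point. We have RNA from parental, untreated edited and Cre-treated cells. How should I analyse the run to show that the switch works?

Most people would compare gene counts across the three samples. However, reads near the transcript's tail say little about exon 2. Your intron's donor survives Cre and may splice onto exon 3, taking out the remainder of exon 2. At a susceptible locus, this can affect part of the message in untreated cells and nearly all of it after recombination. Normal counts could therefore conceal damage.

Add two qPCR assays, one bridging that remainder and exon 3, and another near the tail. Calculate 100 × 2^(−ΔΔCt) for each, with parental cells as the calibrator. A selective deficit at the first junction favours skipping. Then amplify cDNA from exon 1 to several later exons and sequence both strong and weak products. Seeing retained cassette does not rule out a skipped form.

Count the exon bases after your insert, too. Their removal should shift the frame and create an early stop. If it does not, move the insert, because functional protein might survive Cre.

Reports in human cells conflict, and there is no reliable frequency estimate, so test your own line and its protein.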